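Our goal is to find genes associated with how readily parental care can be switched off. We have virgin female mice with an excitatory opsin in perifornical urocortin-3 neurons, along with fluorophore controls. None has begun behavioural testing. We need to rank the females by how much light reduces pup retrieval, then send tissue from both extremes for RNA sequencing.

Ranking by the drop from an initial baseline is customary, but that first unstimulated encounter can establish parenting that stimulation cannot override. Since each drop reflects susceptibility and prior learning, susceptible females could be sequenced as resistant.

Learning must instead begin under stimulation. Keep both groups pup-naive and run ON, OFF, ON, expecting suppression mainly in the last session. Calculate d = OFF − second ON for fraction retrieved, subtracting the control mean to remove practice. This ranking is unvalidated, so before sequencing, check that it tracks latency changes and that scores vary more than in controls.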